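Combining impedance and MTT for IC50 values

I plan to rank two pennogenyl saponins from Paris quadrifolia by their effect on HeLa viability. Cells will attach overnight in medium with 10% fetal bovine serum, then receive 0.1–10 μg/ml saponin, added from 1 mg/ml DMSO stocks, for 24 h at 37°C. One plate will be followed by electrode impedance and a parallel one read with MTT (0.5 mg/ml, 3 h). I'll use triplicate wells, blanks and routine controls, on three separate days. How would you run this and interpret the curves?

Run it as planned, fit each method separately, and rank the saponin with the consistently lower IC50 as the more potent.

Use about eight log-spaced doses, with both compounds on each plate. Normalise impedance to the moment of dosing, subtract the MTT blanks, and express both as percentages of vehicle control. Fit four-parameter logistic curves to each day's 24 h data, then compare log IC50 values paired by day, with n = 3. Convert to molar units for the final ranking.

DMSO reaches 1% at your top dose, so could it inflate toxicity? HeLa cells usually show little or modest inhibition at that level over 24 h, and an IC50 of 1–3 μg/ml would involve only 0.1–0.3%. Both compounds share the same solvent series, so it should not change the ranking, and your routine vehicle wells cover it.

Impedance reflects attached cell coverage, whereas MTT reflects metabolism, so expect similar but not identical values. A rapid impedance drop suggests membrane damage, while a gradual decline fits slower cell death.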